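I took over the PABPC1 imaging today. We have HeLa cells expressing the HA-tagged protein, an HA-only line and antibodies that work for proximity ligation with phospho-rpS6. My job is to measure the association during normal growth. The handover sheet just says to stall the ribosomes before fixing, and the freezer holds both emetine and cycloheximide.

Stalling harder won't necessarily keep PABPC1 attached. Emetine or prolonged cycloheximide (200 µg/ml, one hour) can reduce a partner's dots while raising phospho-eIF2α, a sign that initiation has stopped. I'll try 100 µg/ml cycloheximide for 15 minutes at 37 °C, then fix immediately. Support for that choice is narrow, so I need my own check. After subtracting HA-only background from both, treated dots per cell divided by vehicle dots should be near one, and blots should show unchanged phospho-eIF2α relative to total. Failing that, I'll cut the exposure or skip the drug.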